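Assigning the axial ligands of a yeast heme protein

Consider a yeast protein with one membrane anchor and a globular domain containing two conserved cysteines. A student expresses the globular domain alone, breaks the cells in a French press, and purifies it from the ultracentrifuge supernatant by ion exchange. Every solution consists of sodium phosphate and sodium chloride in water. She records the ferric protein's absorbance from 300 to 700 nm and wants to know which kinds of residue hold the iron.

The standard practice is to match a single spectrum to known band patterns, and its weakness is that the purification medium may have changed the ligands. This matters for fragments solubilized from membranes, where detergent can dislodge a thiolate from heme that stays attached. Such samples warrant purification in Triton X-100 and a second detergent before any assignment.

Here the domain lacks its anchor and has been in phosphate and salt throughout. Detergent cannot have altered it, and the student should interpret her spectrum directly.

Two thiolates typically give maxima near 370 and 450 nm. A thiolate opposite a nitrogen donor, such as histidine, gives maxima near 360 and 421 nm. One thiolate alone gives a band between 370 and 385 nm, which is easily confused with unbound hemin.

The ordinary confirmations then follow. Heme should travel with the protein through a size-exclusion column, and electron paramagnetic resonance should support sulfur ligation. Replacing each cysteine in turn helps identify the residues involved, with altered band shape being more informative than loss of color.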